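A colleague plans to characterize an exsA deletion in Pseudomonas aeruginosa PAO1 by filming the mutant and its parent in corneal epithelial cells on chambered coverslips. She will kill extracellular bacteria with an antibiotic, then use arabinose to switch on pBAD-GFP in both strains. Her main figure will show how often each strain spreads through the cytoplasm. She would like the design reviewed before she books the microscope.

The parent needs a different label. Induced pBAD-GFP lowers PAO1's type III secretion in broth, and fewer bacteria show cytoplasmic spread with it than with GFP driven by a type III secretion promoter. The deletion mutant stays vacuolar, so her figure would probably undersell the difference between strains. Normal host killing would be no reassurance, as it is similar under both labels. She should give the parent the promoter reporter, state that it shows only bacteria expressing the secretion system, and keep arabinose for the mutant, which cannot activate that reporter.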